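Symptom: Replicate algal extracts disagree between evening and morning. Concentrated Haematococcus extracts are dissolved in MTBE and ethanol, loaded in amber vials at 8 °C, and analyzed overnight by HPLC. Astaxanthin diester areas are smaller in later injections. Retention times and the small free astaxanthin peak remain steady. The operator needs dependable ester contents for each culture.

Suspect the cold tray. Very apolar esters can precipitate despite MTBE, so further cooling may worsen the loss. Bring an affected vial to room temperature, mix, and reinject it. A restored peak supports precipitation. Rerun fresh preparations at 20 °C, using 0.1–0.2% BHT during extraction to control oxidation. This explanation is borrowed from zeaxanthin dipalmitate, so verify the fix for astaxanthin esters by injecting your strongest extract hourly for a full batch length. If areas still fall, dilute or add as much MTBE as peak shape tolerates.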